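A hasty reader credits anatomy when brain-image smoothing that respects tissue boundaries beats ordinary smoothing. Yet it also averages fewer image elements, and can win merely because the accuracy score penalises blurring.

Likewise, information scores used to find excitatory connections between neurons also reward one cell predicting another's silence, so unconnected pairs can rank highly. Both scores respond to something besides their target.

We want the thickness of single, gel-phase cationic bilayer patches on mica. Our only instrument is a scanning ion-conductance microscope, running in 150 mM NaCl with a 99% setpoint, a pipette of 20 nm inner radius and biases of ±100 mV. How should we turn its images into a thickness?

This step also spans surfaces unlike in a second respect, which can pass for the quantity sought.

| Score | Target | Extra input |
|---|---|---|
| Agreement | Anatomical benefit | Less blurring |
| Information | Excitation | Predicted silence |
| Height | Thickness | Charge-dependent pipette standoff |

Expect negative bias to make these patches look over twice their thickness. Unlike unwanted neuron pairs, the extra input cannot be discarded. Nor does averaging the biases cancel it, because standoff peaks near zero charge and falls on both sides. Model it instead.

Scan at both biases and calculate Δh = h(−100) − h(+100). The patch's charge minus mica's is about 5.8Δh, in mC/m² for Δh in nm. Simulate Poisson–Nernst–Planck approach curves for your pipette across ±50 mC/m², and find mica's charge by matching its measured standoff difference between biases. From either height, subtract the patch's standoff and add mica's. Report this as an estimate, alongside both raw heights.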